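A recombinant metalloenzyme can crystallize with a metal other than the one you added. The acidic leucine aminopeptidase of Trypanosoma brucei, expressed in E. coli, treated with EDTA and crystallized with zinc as the only added metal, can hold what is most likely manganese at both metal sites. Modeling the added zinc would then put the wrong element in your structure. Both metals give anomalous peaks near 1 Å, so a peak alone will not warn you.

Manganese from the host may survive EDTA, or the stripped enzyme may pick up trace manganese from reagents while too little free zinc competes. Neither explanation is established, so harsher chelation may not help. Either way, identify the metal before modeling it.

First, record X-ray fluorescence spectra of the crystal and a blank loop of surrounding solution, exciting at 0.98 Å so that zinc can fluoresce. Manganese emits at 5.90 keV and zinc at 8.64 keV. If zinc exceeds the blank and no other transition metal appears, model zinc at sites with a strong anomalous peak and suitable geometry. Otherwise, test each site as below. Fluorescence shows which elements are present, but not which sites they occupy or where they came from.

A workable method is to collect two datasets from the same crystal, at 0.98 and 1.305 Å, on either side of the zinc edge at 1.283 Å. Keep Friedel mates separate, and calculate both anomalous difference maps with refined model phases and the same resolution cutoff.

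With similar data quality, expect a zinc peak to fall to about a fifth at the longer wavelength and a manganese peak to grow by about half. If quality differs, compare with sulfur peaks where visible. These grow too, so relative to sulfur, manganese stays level while zinc collapses. An intermediate change may mean a mixture. A rising peak excludes zinc as the main occupant, but iron, cobalt, nickel and copper peaks also rise, so use fluorescence to name the element. If several candidates remain, collect data across their edges (manganese lies at 1.896 Å).

How often this mismatch occurs is unknown, although a related Pseudomonas putida enzyme made in E. coli also carries manganese. Crystals grown in citrate can lack one or both ions, so leave sites without metal density empty. Identifying the metal in a crystal does not establish the physiological cofactor.

Modeling the added metal is right when it is the only transition metal in the spectrum and the site has a strong anomalous peak and suitable geometry. Otherwise, model the element that fluorescence and the maps together support. Without those data, report the assignment as provisional.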